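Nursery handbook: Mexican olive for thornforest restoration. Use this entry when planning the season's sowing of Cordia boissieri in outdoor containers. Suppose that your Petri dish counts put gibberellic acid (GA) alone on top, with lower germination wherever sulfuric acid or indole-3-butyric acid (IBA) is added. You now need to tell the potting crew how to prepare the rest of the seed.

1. Keep acid and IBA for now. Dish rankings can reverse outdoors, where you should expect roughly five times as many seedlings from all three treatments as from GA alone.
2. Sample the lot awaiting sowing, since that advantage is not established for every lot.
3. Sow about 70 seeds with GA alone and 70 with the full combination in normally watered outdoor containers, because production conditions decide your yield.
4. Count for at least two months, as emergence takes about one.
5. Adopt the container winner. If you cannot compare them, apply all three treatments.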